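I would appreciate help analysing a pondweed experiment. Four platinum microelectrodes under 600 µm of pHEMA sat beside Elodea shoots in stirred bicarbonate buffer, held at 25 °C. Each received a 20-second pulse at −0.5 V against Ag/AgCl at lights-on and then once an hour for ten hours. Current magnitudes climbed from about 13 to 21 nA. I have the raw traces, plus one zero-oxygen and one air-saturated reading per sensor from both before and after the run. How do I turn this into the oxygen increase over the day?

You can treat the climb as rising oxygen and use a standard two-point calibration.

Electrodes like these can gain signal from the measurement itself when they receive hundreds of pulses, as happens with readings every couple of minutes all day. Yours were read hourly, giving eleven pulses in the run and four for calibration. At a tentative 0.1% per pulse, that amounts to 1 or 2%, against your rise of about 60%. Your schedule needs no change, and the data need no correction for pulsing.

1. Average the last 5 seconds of every pulse and take the magnitude. Use the same window for calibration and experimental traces.

2. Compare each sensor's opening and closing calibrations as routine quality control. If they agree within a few percent, average them. Inspect any sensor with a large change for damage or deposits.

3. Convert each reading using C = Cair × (I − I0) / (Iair − I0). Here, I0 and Iair are that sensor's zero and air currents. For dilute buffer at 25 °C and sea-level pressure, Cair is about 8.3 mg/L. Adjust it for your pressure and salinity.

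4. Subtract the lights-on concentration from the ten-hour concentration for each sensor. Values above air saturation are plausible around illuminated pondweed.

5. Plot all four time courses, and report the mean increase with its standard deviation. Sensors sharing a vessel are technical replicates, so conclusions about the plants in general will need additional vessels.

6. State that the coating smooths and delays the signal. A gel this thick takes roughly 40 minutes to register most of a sudden change, which is adequate for a gradual daily trend.

Describe the result as net accumulation of dissolved oxygen. Respiration, bubbles and exchange with the air all remove some of what the shoots produce, so the increase will be smaller than their gross production.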